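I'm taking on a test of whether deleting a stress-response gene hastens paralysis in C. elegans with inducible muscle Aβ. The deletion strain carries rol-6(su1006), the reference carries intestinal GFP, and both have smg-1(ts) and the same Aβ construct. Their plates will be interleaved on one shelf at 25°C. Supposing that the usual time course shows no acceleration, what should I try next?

Uneven warming is the obvious suspect, but interleaving the plates keeps it from favoring either strain. What remains unbalanced is the way the animals are labeled. A label confined to one group can push the outcome against the change under study, and two opposing effects can add up to apparently nothing.

My deletion might bring paralysis forward while its accompanying marker holds it back. I would then call a protective gene dispensable.

Odd as it seems for worms with disturbed movement, Rollers take longer to paralyze than intestinal GFP strains with the same construct. That unexplained lag comes from a handful of strains, so I can't correct for it by arithmetic.

My next move should be to cross the deletion into the GFP reference, keeping smg-1(ts), so that marker and insertion are shared. I'll score every two hours from 12 hours after upshift, and compare times to 50% paralysis between the GFP strains within each of at least three runs.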